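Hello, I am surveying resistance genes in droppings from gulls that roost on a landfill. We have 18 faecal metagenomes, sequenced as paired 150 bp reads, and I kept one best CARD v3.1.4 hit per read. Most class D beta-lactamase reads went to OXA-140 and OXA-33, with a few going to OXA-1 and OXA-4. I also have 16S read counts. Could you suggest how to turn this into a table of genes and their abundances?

Your four labels may represent a single gene, most likely OXA-4. That release stores two incomplete copies of it as OXA-140 and OXA-33. A short read often fits several family members equally well, so keeping one hit inflates the gene list and divides the abundance.

1. Start with the step that matters most, which is aligning those references with the entire OXA-1 family. Compare lengths as well as identity, and merge entries into the allele that wholly contains them. If several do, retain each as a candidate. Don't default to OXA-1 or dismiss OXA-4 for its low count.
2. Repeat the search, keeping ties, and record the ambiguous fraction.
3. Assemble each sample and compare predicted genes with complete references. Read the runner-up hits too, since fragments can also score 100%.
4. Map reads back as nucleotides, looking for even depth and agreement where alleles differ. Keep OXA-1 separately only if its distinguishing bases have support.
5. Counting reads once against the complete gene, calculate (gene reads / 831) / (16S reads / 16S length).

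Tabulate family, allele, merged labels and copies per 16S gene. Where assembly fails, write "OXA-1 family, most likely OXA-4."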